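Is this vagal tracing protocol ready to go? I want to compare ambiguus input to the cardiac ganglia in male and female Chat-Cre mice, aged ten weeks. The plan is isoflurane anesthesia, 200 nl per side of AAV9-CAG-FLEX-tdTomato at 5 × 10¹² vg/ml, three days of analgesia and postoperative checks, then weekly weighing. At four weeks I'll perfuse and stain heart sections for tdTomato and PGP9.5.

Look at the gap between when your close observation stops and when the experiment ends. You're treating an area that keeps the animal alive, and judging tolerance from the first few days. Such checks catch surgical complications but say little about anything with a delayed onset.

For AAV in the mouse ventrolateral medulla, there are reports of sudden toxicity two to three weeks after injection. Its cause and frequency are unknown. It would arrive before your perfusions, quite possibly between weighings, so mice could suffer unnoticed and leave both groups short. Your dose sounds modest, but it comes to 1 × 10⁹ vg per side, roughly three to seven times what suffices for tracing.

The reported way around this is to work at 1–2 × 10¹² vg/ml. That usually means diluting a stock tenfold, but from your titer, mix 3 µl with 7 µl of cold sterile PBS. Inject 50 nl at each of three sites, about 300 µm apart rostrocaudally, to reach the scattered cardiac neurons. The right side alone is enough to label cardiac ganglia in stained sections. Run a few mice on your lot for all four weeks first, with humane endpoints fixed in advance. Check weight, breathing and activity daily, especially from week two, and cut the dose if they deteriorate.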